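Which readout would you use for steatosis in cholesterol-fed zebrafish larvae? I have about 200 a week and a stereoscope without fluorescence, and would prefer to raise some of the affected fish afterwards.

I'd score liver opacity in live larvae under transmitted light. Fatty livers look dark while normal ones stay translucent, so it needs no stain, takes a few hours for 200, and leaves you the fish to raise.

Feed 4% cholesterol from 5 to about 13 dpf, then fast them in clean tanks for about 48 hours. The fast matters because opacity builds over two days without food, and it also empties the gut. Scoring after only one day misses some responders. Timing may vary between strains, so check at 0, 24 and 48 hours in your first run, then stick to the time that best separates the diets.

Anaesthetise small batches in buffered tricaine at about 160 mg/L, lay them left side up, and score them as clear, intermediate or dark. Keep the lighting fixed, score blind, and include equally fasted plain-diet siblings, since prolonged starvation can itself cause steatosis. Recover the keepers in fresh water and feed them promptly. If you need a graded measure, take photographs at fixed exposure and measure liver grey value in Fiji.

Opacity is a proxy, so validate it once with Oil Red O on 10 to 15 larvae per category. That stain is better for mild steatosis and works with your stereoscope, but requires fixation. Use histology when you need droplet size or evidence of liver injury.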